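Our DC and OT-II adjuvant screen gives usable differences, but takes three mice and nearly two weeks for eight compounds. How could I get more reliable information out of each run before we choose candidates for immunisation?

I would bank the cells and put the effort into independent repeats with dose responses. Differences between DC preparations usually exceed those between wells, and a single concentration can easily misrank an adjuvant.

1. Freeze marrow from several donors separately, at about 10 million cells per vial in 90% serum and 10% DMSO. Start a culture weekly so that runs overlap. Bank OT-II cells too, after checking once that thawed and fresh cells give the same ranking.
2. Triage on DCs alone. Test five or six half-log doses overnight and measure viability, CD86, CD40 and IL-12p40 or IL-6. Drop toxic doses, and check hits for endotoxin.
3. Take three doses of each into 96-well round bottoms, with 5,000 to 10,000 DCs and 25,000 to 50,000 OT-II cells. Eight compounds in duplicate fit on one plate with controls, which one OT-II mouse should cover. Wash the DCs after pulsing to limit direct effects on T cells.
4. Titrate ovalbumin so that antigen alone gives about 20 to 30% divided, leaving room for improvement. Then keep the same lots of low-endotoxin ovalbumin, serum and GM-CSF.
5. Put no-antigen, antigen plus vehicle and reference adjuvant wells, such as CpG or MPLA, on every plate. Express results relative to the reference so that weeks are comparable.
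6. At 72 hours, count live divided cells using beads, since percentage divided saturates and hides death. Save supernatants for IFN-gamma, IL-5 and IL-17 to learn what kind of response each compound favours.

If you leave TLR7 or TLR9 agonists in with GM-CSF DCs, also measure nitrite and prostaglandin E2, since nitric oxide and prostaglandin both suppress division. Check low responses with L-NMMA (40 µM) and indomethacin (10 µM), separately and together. Don't choose on rescued division alone, as less suppression without inhibitors may better predict expansion in mice.

Repeat the contenders with three marrow donors, treating each donor as one replicate. Advance two or three that work consistently across neighbouring nontoxic doses.

This assay can miss adjuvants that act through depots or cell recruitment, as alum and emulsions largely do, so don't reject those on culture results alone. For such compounds, or a close tie, a small OT-II transfer experiment is a better decider. Count cells in spleen and draining nodes around day eleven, since adjuvants can look identical on day four.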